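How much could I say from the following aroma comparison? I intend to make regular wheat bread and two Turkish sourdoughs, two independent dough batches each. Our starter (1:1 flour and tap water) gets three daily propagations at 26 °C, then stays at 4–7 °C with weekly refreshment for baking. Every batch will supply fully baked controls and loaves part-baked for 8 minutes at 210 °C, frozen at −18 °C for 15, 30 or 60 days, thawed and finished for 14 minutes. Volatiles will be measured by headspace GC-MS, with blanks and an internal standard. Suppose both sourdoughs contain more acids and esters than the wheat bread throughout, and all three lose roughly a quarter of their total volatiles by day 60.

Let's separate the comparison between breads from the comparison over storage. Our starter could drift during refrigeration and weekly refreshment, changing acidity and ester production between batches. But every batch supplies its own controls and frozen loaves, so drift cannot create the decline within a batch. To overturn the bread comparison, it would have to erase the difference between a sourdough fermentation and a regular dough. That is unlikely with a regularly fed starter, and both sourdoughs stay higher throughout. Drift matters more for small differences between the two sourdoughs, which we wouldn't rank from two batches each.

Next, we should ask what the headspace measures. Lower pH puts more of each acid into its volatile, uncharged form, so the signal can exaggerate differences in acid content. That limits exact concentration ratios, but sourdough fermentation really does produce acids, and neutral esters are not subject to this effect.

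Finally, our frozen loaves are baked twice, so their loss against fully baked controls includes baking, freezing and thawing. The 15, 30 and 60 day series tells us how much accrues during storage itself.

We can therefore say that, for these recipes and this starter, both sourdoughs had more headspace acids and esters than wheat bread and kept that advantage through 60 days. All three retained roughly three quarters of their measured volatiles after part-baking, frozen storage and finishing, with no evident protection from sourdough. We would need a sensory panel to claim better aroma or a noticeable loss, because odour thresholds differ enormously among compounds.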